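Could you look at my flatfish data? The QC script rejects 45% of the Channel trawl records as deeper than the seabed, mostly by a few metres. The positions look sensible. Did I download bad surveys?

Your surveys are probably fine. I haven't seen the file or script, but that pattern strongly suggests a depth check with too little tolerance. A bottom trawl fishes on the seabed, so even with good data, about half the recorded depths can be slightly deeper than a gridded estimate. The share varies with the survey and grid, so check that this explains yours.

Three things usually produce the mismatch:

- The grid gives one depth per cell, roughly 300 by 460 m for GEBCO in the Channel, which smooths over banks and gullies.
- A tow can cover a few kilometres, so its mean or maximum depth may not match the single position supplied. Use the midpoint if you have both shoot and haul positions.
- Channel tides are large, with spring ranges exceeding 10 m around Saint-Malo. EMODnet is normally referenced to lowest astronomical tide, so uncorrected soundings tend to read deeper, whereas GEBCO nominally uses mean sea level.

To check, calculate recorded depth minus grid depth, with both positive downwards. Use one row per haul so that species-rich catches don't dominate, then plot a histogram for each survey and map the differences. A single hump near zero, with the rejects forming its deeper half, confirms the problem. A shift of a few metres suggests tide or datum, while one survey sitting far from the others deserves a look at its units and coordinates.

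I'd rerun with a 10 m allowance, rising to about 15 m in the areas with the biggest tides, and count how many hauls return. If the script uses check_depth in obistools, the setting is depthmargin. Flag whatever still fails and compare it with neighbouring cells, particularly around the Hurd Deep, or with the original haul records in ICES DATRAS if they are held there. For established surveys, skipping this filter and keeping the position checks is also defensible. Either way, run a coarse check for impossible depths, such as anything over 200 m in the Channel. It should reject very few, and reporting the two counts separately keeps grid mismatch from being read as bad data.

Use the ship's depths in your analysis, and redo anything based on the filtered table, since the rejections may have skewed your flatfish depth distributions.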